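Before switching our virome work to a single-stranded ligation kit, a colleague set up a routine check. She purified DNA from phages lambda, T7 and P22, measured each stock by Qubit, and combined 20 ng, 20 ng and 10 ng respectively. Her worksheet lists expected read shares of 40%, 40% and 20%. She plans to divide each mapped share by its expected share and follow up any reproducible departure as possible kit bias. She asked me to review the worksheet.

Her worksheet is right as it stands. The thing to check in such a pool is whether any member has heavily modified bases. Qubit appears to report only about a third of the true mass of glucosylated, hydroxymethylated DNA such as T4's. Too much then goes into the tube, and because single-stranded ligation recovers it fairly well, a minority member can take roughly two to three and a half times its planned share. Severe loss of that DNA belongs to multiple displacement amplification.

Lambda, T7 and P22 carry no such modification. Any sparse methylation acquired from their hosts is no reason to adjust a dye reading, so the Qubit masses are a sound baseline.

Each expected share is therefore the stock's mass divided by the 50 ng total, exactly as she wrote. Genome length would matter only if she wanted shares of genome copies. She should map the reads, calculate observed over expected for each phage, and investigate ratios that stay well away from one across replicate libraries.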